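"These cells are healthy, so they must simply be unable to sense flow." You might say that of an artery from a rat euthanised with one brand of pentobarbital. But another brand, at the same dose, leaves the flow response intact. The additives may be responsible.

You might equally call a virus strain a poor grower, when an independently prepared stock of it grows well. The first stock probably contains defective particles that interfere with growth and escape counting. In both cases, repeats with the same supply just make you surer of the wrong answer.

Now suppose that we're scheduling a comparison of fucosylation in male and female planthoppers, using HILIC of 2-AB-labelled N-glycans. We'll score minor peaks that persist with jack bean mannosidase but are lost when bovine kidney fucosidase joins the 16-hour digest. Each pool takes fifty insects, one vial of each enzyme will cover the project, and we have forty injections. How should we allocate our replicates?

Ask what every replicate has in common. Anything peculiar to a shared supply enters each measurement alike, so it never shows in the error bars. Our fucosidase vial is the counterpart of that drug bottle or virus stock, and it may include as much as 0.2% β-N-acetylglucosaminidase. Over 16 hours, this probably removes the GlcNAc that was holding mannosidase back. If females merely have more GlcNAc-terminated glycans, we could find, with excellent precision, that they have more fucose.

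A peak lost only in the two-enzyme tube has yet to be identified, so identify before you replicate. Reserve ten injections for one pool of each sex, run five ways: undigested, mannosidase, fucosidase, both together, and glucosaminidase alone. Mannosidase-resistant peaks that move in the last tube carry terminal GlcNAc. Send material for mass spectrometry too, where fucose adds 146.06 Da and GlcNAc 203.08 Da. Then spend the remaining injections on undigested profiles of independent pools, equally divided between the sexes, counting only peaks with confirmed fucose.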